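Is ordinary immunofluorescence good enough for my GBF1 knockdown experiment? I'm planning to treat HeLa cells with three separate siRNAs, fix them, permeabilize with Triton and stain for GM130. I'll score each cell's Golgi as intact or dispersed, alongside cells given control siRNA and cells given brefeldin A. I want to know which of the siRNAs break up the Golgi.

A hasty reading of stained cells can misjudge how much of a cycling protein sits on the Golgi. A poorly targeted GBF1 truncation can look normal after processing, and other truncations can lose real Golgi signal. Because labs see different outcomes, anyone asking that question should check fixed images against the Golgi's share of total fluorescence in live cells.

Your readout, though, is the shape of the Golgi as shown by GM130, a structural marker. That answer doesn't depend on preserving GBF1's distribution between membrane and cytosol, so fixed staining is appropriate. You also have the right references, with control siRNA showing an intact Golgi and brefeldin A showing a dispersed one.

Process all the coverslips together and image them with the same settings. Define the two categories from your controls, score with the sample identities hidden, and confirm that each siRNA depletes GBF1. Go ahead with the staining as planned, and report the percentage of cells with a dispersed Golgi across independent transfections.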